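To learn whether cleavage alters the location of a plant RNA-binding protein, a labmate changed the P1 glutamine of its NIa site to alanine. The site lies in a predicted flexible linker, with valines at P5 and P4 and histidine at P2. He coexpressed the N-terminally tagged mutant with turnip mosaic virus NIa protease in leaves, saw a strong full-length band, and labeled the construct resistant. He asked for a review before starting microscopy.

The label is premature, because plenty of full-length protein can survive partial cleavage. Resistance means an absence of fragments, and his single tag could miss cleavage if that fragment barely accumulates.

The larger concern is the design. He should write out the mutant from P8 to P3′ and move the cut one or two residues each way, flagging any register with valine at P4 and alanine, serine, glycine or threonine at P1′. One step upstream fits: the old P5 valine becomes P4, histidine becomes P1, and the alanine he introduced becomes P1′. Since NIa occasionally tolerates a P1 other than glutamine, his mutation may have built a replacement site.

I recommend changing both P2 and P1 to alanine and scanning again for newly created sites. He should then compare wild type, single mutant and double mutant, tagged at both ends, against active and inactive protease. That check matters because the remedy rests on one protein, whose shifted cut was never mapped. Microscopy can begin with a construct that yields no detectable fragments.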